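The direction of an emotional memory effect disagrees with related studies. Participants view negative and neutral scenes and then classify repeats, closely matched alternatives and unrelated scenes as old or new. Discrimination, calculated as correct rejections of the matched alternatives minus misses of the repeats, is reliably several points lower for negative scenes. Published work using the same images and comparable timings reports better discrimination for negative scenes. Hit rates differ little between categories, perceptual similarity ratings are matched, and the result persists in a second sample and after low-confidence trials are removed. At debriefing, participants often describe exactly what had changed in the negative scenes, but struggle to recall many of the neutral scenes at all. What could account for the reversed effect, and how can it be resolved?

My best bet is the response format and scoring. A "new" response to an alternative can mean that someone noticed the change or that the original never came to mind. Your debriefing suggests that neutral scenes gain rejections the second way. Subtracting misses may not correct this, because an exact repeat can be recognised when an altered version fails to cue the original. Matching similarity and filtering by confidence do not separate the two routes.

Participants may also notice the changes in negative scenes but answer "old" anyway. Someone who thinks "that's the crash, but the car has moved" is scored as failing, and may be highly confident.

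Check whether the papers offered and scored "similar", since that can rank the categories in the opposite order. Compare your exact instructions, response labels and practice too. The quickest check is to show a few participants a changed scene and ask which response they would give if they noticed the difference. Then specify that "old" means exactly the same picture, and give practice with feedback until they apply that rule.

The next possibility is that negative scenes really do leave strong gist memory with weaker detail, and the debriefing reflects a few memorable examples. Do check false alarms to unrelated scenes by category, since equal hit rates can conceal differences in memory and bias.

Your binary data cannot confirm the explanation, so randomise new participants to your original instructions, the clarified ones, or answering old, similar or new and naming the change. In that third group, score P(similar | alternative) minus P(similar | unrelated) for each category, alongside your current index. If negative scenes lead on the new score while neutral alternatives draw extra "new" responses, that supports retrieval failure. If clarification alone removes the reversal, the response rule was responsible. If the deficit remains throughout, use a forced choice between each original and its alternative, which largely removes the old/new criterion. A negative disadvantage there would be good evidence of a real cost to detail memory, and worth reporting.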